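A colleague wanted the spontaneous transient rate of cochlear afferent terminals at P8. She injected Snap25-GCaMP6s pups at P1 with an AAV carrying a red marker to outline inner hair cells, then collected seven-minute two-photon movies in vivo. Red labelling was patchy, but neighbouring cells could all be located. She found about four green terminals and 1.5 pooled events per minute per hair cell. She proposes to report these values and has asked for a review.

Her approach is sound. Neonatal injection becomes a concern for event counting when the virus supplies the calcium indicator, because weak expression can apparently bury small transients in noise. Here the indicator comes from the Snap25-GCaMP6s transgene. The virus supplies only an outline, so its patchiness does not determine the green signal. Her terminal counts and rates are also ordinary for transgenic recordings.

She can complete the usual workflow and document these steps.

1. Confirm from the surgical notes that the apical bone was opened with the duct's membranes unbroken. A rupture would make the supporting-cell calcium waves larger and longer.
2. Use the full seven minutes, which exceeds the five-minute minimum. Include terminals on both faces of each hair cell, because the modiolar face is less active than the pillar face.
3. Substitute frames that breathing moved out of focus, preserving the time base. Register lateral movement and bridge the affected trace segments by interpolation.
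4. Outline terminals on the averaged green image with top-hat filtering followed by Voronoi-Otsu labelling. Match each to the closest hair cell, and settle uncertain matches by correlating traces.
5. Convert fluorescence to (F − F0)/F0, taking F0 as the resting level. Score a peak when it exceeds two standard deviations of its trace and remains above half maximum for more than 200 ms.
6. Divide each terminal's total by seven to obtain events per minute. For each hair cell, combine its terminals and treat peaks within one second as one event before dividing.
7. Give the proportion of visible terminals that were active during those seven minutes.

No new cohort or correction for viral expression is needed. She should report the rates as planned, with the normal qualification that calcium imaging may overlook some events and that a transient does not represent a single action potential.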